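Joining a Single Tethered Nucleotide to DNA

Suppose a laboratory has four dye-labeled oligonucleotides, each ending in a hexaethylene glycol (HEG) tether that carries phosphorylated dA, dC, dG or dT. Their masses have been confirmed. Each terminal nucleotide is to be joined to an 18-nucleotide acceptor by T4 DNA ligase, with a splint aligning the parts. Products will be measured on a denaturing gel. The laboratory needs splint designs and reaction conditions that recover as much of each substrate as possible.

The yield of such a junction depends heavily on the unpaired splint bases opposite the tether, which must either fit within its reach or loop out. Adenines seem a natural filler because they stack like a helix, but a stiff stack can hold the junction too far away. This explanation is inferred from yields and geometry, without structural evidence.

First, estimate the tether's typical span as 0.79 times its extended phosphate-to-phosphate length. For HEG, 24.5 Å becomes about 19 Å. Compare this with the span of n stacked bases in ångströms, where m = n + 1:

d = √[(3.3m)² + (20 sin(17.3° × m))²]

Two bases span 18.6 Å and fit, whereas six need about 29 Å. The cutoff is gradual, and omitting the spacer also works poorly.

Second, choose thymidines, using two for HEG. If six bases are unavoidable, thymidines should give tens of times more product than adenines, and overnight incubation will not close the gap. Even thymidines do poorly at eight. Adenine has the advantage only in a one-base spacer.

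Third, mix 3.3 µM substrate, 4 µM ligase and 1.25 equivalents each of splint and acceptor at 20°C. Keep ATP at or below 33 µM. Higher levels strand the adenylated intermediate, probably because released ligase recharges before sealing.

Fourth, sample over six hours and quantify substrate, product and adenylate, which runs about one nucleotide above substrate. If adenylate builds up, lower ATP, check pairing or incubate longer. If substrate remains unreacted, revisit the spacer. A mismatched splint should usually give about 100-fold less product.

Finally, calibrate each nucleotide separately. Tethered dA and dT may give severalfold less product than dC and dG, and dT can also ligate efficiently opposite G.

These guidelines rest on one ligase, one tether and one short junction, so recalculate and test neighboring lengths for other tethers. They do not apply to ordinary nicked duplexes.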